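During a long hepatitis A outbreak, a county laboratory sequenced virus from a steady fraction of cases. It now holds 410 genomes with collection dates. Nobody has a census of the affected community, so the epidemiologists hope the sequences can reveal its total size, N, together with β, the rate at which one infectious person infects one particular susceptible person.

The natural first attempt is BEAST2's birth-death SIR model with default priors. In v2.1.3, this handles removal and sampling well but tends to multiply N by about five and divide β by about ten.

Consider how the data arise. Early cases each transmit at approximately βN, so opposing errors partly cancel, although this doesn't explain their direction. Later, susceptible depletion stretches the intervals between transmissions. A useful comparison therefore needs both branching pattern and branch lengths.

For ladderized trees scaled to unit mean branch length, give each cross-tree pair of internal nodes Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), with d² the summed squared child-branch differences. Tips and unlike child configurations get zero. Total these, then normalize by the geometric mean of the self-comparisons.

Average over ten simulated 410-tip trees, each compared with your dated phylogeny, to get k. Under flat priors, accept symmetric moves with probability min(1, exp[2(k_new − k_old)/τ]), easing τ from 0.02 to 0.01. This approximate Bayesian computation improves N and β, but leave removal and sampling to BEAST2. Reports conflict, so verify both on comparable simulated outbreaks.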